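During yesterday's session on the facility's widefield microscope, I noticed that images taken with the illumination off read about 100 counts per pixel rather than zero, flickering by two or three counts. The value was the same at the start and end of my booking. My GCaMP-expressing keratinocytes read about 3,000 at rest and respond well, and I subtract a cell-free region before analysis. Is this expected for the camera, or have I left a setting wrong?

Yes, that's expected, and nothing you describe suggests a wrong setting. Scientific cameras add a deliberate offset, commonly about 100 counts, so that noise around zero signal isn't clipped. The flicker of two or three counts is ordinary read noise, and the matching values at the start and end show that the offset was stable.

Your cell-free region contains that same offset, so subtracting it removes the offset along with background from the medium. Just do that before calculating ΔF/F, and don't subtract another 100 afterwards. With resting cells at about 3,000 counts, the read noise is negligible, so you can analyse yesterday's data as planned and keep the same settings.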